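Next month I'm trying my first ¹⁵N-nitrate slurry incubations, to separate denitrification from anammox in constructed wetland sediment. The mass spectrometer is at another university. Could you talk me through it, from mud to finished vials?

Ring the receiving lab first to agree vials, preservative and headspace for measuring masses 28, 29 and 30. Then collect sediment in full jars, keep it cool and start within a day or two.

Put about 2 g of homogenised sediment and a glass bead into each 12 mL Exetainer, fill with helium-purged site water and cap without bubbles, ideally in a glove bag. Rotate in the dark at field temperature for 24 to 48 hours to exhaust oxygen, nitrate and nitrite. Check spare vials, because leftover unlabelled nitrate mimics anammox.

Inject degassed stocks to about 100 µM for three treatments: ¹⁵N-nitrate for rates, ¹⁵N-ammonium alone as a negative control, and ¹⁵N-ammonium with unlabelled nitrite to confirm anammox. Keep mixing, and kill triplicates at 0, 1, 2, 4 and 8 hours with 200 µL of 50% w/v zinc chloride, using a vent needle. If the lab wants headspace, replace 2 mL of settled water with helium. Store and ship upside down, protected from freezing.

With nearly pure label, anammox gives mass 29 and denitrification almost entirely mass 30, so the linear slopes give your potential rates.

Do a practice run measuring only nitrate loss. Wetland mud can consume the whole addition within hours, and you'll want to adjust your timings before paying for analyses.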